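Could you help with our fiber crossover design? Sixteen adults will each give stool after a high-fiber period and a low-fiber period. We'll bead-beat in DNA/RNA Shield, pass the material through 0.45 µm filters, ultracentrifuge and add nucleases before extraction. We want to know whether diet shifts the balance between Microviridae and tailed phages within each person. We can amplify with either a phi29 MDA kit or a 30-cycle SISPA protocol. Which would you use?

Most people would pick SISPA to escape phi29's preference for small ssDNA circles. Yet with your preparation, either can return around nine Microviridae reads in ten. That hasn't been every lab's experience, and few donors have been compared both ways, so run a pilot. Using people as their own controls won't settle it, because a share pushed near its ceiling can hide a dietary shift.

Take a few extracts from each diet period and hold back part of each. Split the remainder between SISPA and MDA. In the held-back material and both products, measure the ratio of one resident Microviridae phage to one tailed dsDNA phage by qPCR. Use several short targets per genome to allow for SISPA's patchy coverage. Judge each product against its starting extract, since the products could match and both be skewed.

Should neither ratio climb, look to enrichment or your volunteers to explain any dominance. Should only MDA's climb, sequence with SISPA. Whenever either climbs, estimate the diet effect from unamplified material.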